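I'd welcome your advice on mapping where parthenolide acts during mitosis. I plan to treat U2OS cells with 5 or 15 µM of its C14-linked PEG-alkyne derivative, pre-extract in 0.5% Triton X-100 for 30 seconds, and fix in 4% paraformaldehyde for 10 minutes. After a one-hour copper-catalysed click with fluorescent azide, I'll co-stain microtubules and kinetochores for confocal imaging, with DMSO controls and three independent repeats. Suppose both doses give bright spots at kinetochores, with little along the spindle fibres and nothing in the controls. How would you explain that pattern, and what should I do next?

I'll start with the probe entering the cell. Its methylene lactone reacts with thiols, so some is consumed by glutathione, some attaches to proteins, and some stays free. A C14 linker leaves that reactive group intact, although it could alter uptake or target preference.

Next, Triton releases free probe, glutathione conjugates and much of the soluble protein, including unpolymerised tubulin. Fixation holds what remains, the click attaches dye to accessible alkynes, and washing removes unbound dye. So I am imaging extraction-resistant adducts, which may be a small share of the total. That loss could hide other targets, but it would hardly create kinetochore spots.

Could extraction have stripped labelled spindle fibres? Most of the polymer would have to disappear, which is unlikely in 30 seconds in a microtubule-stabilising buffer, and the tubulin co-stain would reveal it. If the fibres remain, their dense tubulin ought to show up if it is heavily labelled. Sparse labelling could still escape detection.

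Finally, could the spots come from something other than parthenolide-like binding? Sticky azide or bleed-through should also appear in clicked, co-stained DMSO cells, so I can dismiss those. Binding driven by the linker remains possible, but a small PEG-alkyne is an unlikely kinetochore-targeting group.

My reading is that the probe binds, probably covalently, to one or more proteins concentrated at kinetochores, with little bound to spindle microtubules. That suggests an effect on kinetochore function, such as microtubule attachment, without yet proving it. I would next compete with untagged parthenolide, confirm that both compounds cause the same mitotic defect, and image without pre-extraction. Persistence after nocodazole would show that the spots do not need microtubule ends. Then I would identify competed proteins from mitotic cells by click enrichment and mass spectrometry, and test whether depleting a candidate or mutating its modified cysteine removes the spots, and whether that mutant resists the drug.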